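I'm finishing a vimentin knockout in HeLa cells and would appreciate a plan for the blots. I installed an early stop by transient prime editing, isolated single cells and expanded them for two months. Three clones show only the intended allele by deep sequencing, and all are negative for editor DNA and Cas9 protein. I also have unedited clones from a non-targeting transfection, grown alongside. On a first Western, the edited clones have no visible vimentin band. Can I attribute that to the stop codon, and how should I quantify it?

Your clones no longer contain the editor, and that makes this a routine comparison. Protein loss can mislead in the first days after transfection, when a nickase directed to a gene may reduce its protein without changing the sequence or the mRNA level. Such experiments need a control with the same pegRNA and a nickase lacking reverse transcriptase. Your cells have no nickase left to direct, and sequencing has already established their genotype. Use the non-targeting clones as your reference and proceed as follows.

1. Grow edited and control clones to similar density, and prepare lysates on three separate occasions. Use a strongly denaturing buffer, since vimentin filaments dissolve poorly in mild detergent.
2. Load equal amounts of total protein. Include a dilution series of control lysate to establish the linear range and the faintest band you can detect.
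3. Stain the membrane for total protein, then probe for vimentin. Inspect the whole lane. If they are available, use antibodies against regions on either side of the stop, which can reveal a truncated product or one made by restarting translation downstream.
4. Take an unsaturated image, subtract the local membrane signal, and divide each band by the total protein in its lane.
5. Calculate loss as one minus the edited clone's normalized signal divided by the mean for the control clones. Where there is no band, report that the protein is below the detection limit set by your dilutions.
6. Show each clone separately, next to its genotype. Agreement among independent clones argues against a quirk of one lineage.

If the repeats match your first blot, you can attribute the loss to the installed stop and describe the lines as sequence-verified homozygous knockouts. Mention the two months of expansion and the negative editor tests in your methods, so that readers can see why the direct comparison holds.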